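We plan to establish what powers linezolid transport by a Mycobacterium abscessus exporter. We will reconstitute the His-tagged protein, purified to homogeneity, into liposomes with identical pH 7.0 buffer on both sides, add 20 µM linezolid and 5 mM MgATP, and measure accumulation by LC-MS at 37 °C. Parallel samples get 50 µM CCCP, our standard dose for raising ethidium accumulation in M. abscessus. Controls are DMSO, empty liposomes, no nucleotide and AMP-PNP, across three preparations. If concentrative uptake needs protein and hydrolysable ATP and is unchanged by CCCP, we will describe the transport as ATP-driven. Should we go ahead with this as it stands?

Our CCCP dose comes from whole mycobacteria, so we should ask whether it carries over. In cells it has to cross a waxy envelope, and collapsing the proton gradient can also drain ATP. Here it reaches a bare bilayer directly, and we supply the ATP ourselves. Fifty micromolar should be ample. It could be high enough to disturb the membrane or protein, but that would complicate a fall in uptake, whereas our conclusion depends on uptake staying unchanged.

Could ATP be creating a gradient that then drives transport? We start with identical buffer on both sides, so there is no stored ion gradient to spend. A contaminating proton pump is unlikely in homogeneous protein, and CCCP would dissipate the proton motive force it generated. Adding MgATP outside introduces a small ionic asymmetry, but AMP-PNP does much the same without supporting hydrolysis. We would not have excluded every coupled ion movement, but we are only claiming to identify the energy source.

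Linezolid itself could mislead us if it became trapped or simply stuck to the vesicles. It is essentially neutral at pH 7.0, so pH trapping is implausible, and empty liposomes and nucleotide-free samples account for lipid partitioning and protein binding. Its passive permeability could let it leak out and hide real transport, but that cannot manufacture concentrative uptake. Likewise, the exporter will probably insert in both orientations, yet only molecules with their nucleotide-binding domains facing outward will see ATP, and those pump inward. Mixed orientation costs us signal without changing its meaning.

None of these offers a credible way to get the specified pattern from a transporter powered by something else. Accumulation above the external concentration that requires both purified protein and hydrolysable ATP, and survives a protonophore across three preparations, would leave us very confident. We will go ahead as planned and, if we see that pattern, describe the transport as ATP-driven.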